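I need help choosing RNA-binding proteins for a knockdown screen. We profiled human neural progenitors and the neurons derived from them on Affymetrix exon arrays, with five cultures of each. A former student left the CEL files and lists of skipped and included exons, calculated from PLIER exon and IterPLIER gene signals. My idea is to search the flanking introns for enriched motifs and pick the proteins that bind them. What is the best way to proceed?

Your motif search depends on those lists, and they need regenerating. IterPLIER overstates gene changes relative to PLIER exon changes. Your skipped list may therefore consist largely of exons from genes induced in neurons, and your included list of exons from repressed genes. Enriched motifs could simply reflect the sequence composition of those gene classes, sending you after the wrong proteins.

Produce exon and gene summaries with RMA alike. Restrict them to uniquely hybridizing exons detected in at least one cell type, within genes well detected in both. For each culture, take log2 exon minus log2 gene signal, then test neurons against progenitors to obtain the splicing index.

Move on only if that index shows almost no correlation with gene fold change, and the balance of skipping and inclusion does not flip between induced and repressed genes.

Then search the two new lists separately, using unchanged exons from similarly expressed and similarly regulated genes as background. Array calls remain uncertain even with RMA, so test several motif-bearing exons by RT-PCR before ordering knockdown reagents.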